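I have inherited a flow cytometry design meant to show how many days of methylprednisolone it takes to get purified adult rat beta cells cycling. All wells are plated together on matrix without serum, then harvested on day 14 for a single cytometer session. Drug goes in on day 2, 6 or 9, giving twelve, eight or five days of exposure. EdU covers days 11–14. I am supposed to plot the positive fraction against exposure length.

Points on this curve would come from counting backward from one harvest, so each shorter exposure also begins in an older culture. That matters because these cells can become unresponsive to glucocorticoids by day 6. Both shorter arms could be flat, and I would wrongly conclude that cycling takes twelve days of drug. My live/dead gate would give no warning, since unresponsive cells remain viable.

I will start every arm on day 2 and move the harvests to days 7, 10 and 14. Each gets 0.5 µM drug, renewed with the medium every three days, then 10 µM EdU for its last 72 hours. Each harvest needs its own vehicle wells. Even the earliest pulse then begins two days after dosing, and the longest arm should still label because continued treatment recruits cells for roughly two weeks.

The evidence for this window comes from one laboratory, so I will keep days 9–14 as a check against days 2–7. If only the earlier five-day exposure beats its vehicle, starting age is responsible. I need two more cytometer bookings.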